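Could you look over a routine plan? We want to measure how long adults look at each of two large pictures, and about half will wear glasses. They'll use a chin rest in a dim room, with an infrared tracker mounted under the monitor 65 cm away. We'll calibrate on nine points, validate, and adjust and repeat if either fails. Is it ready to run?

Head movement is the usual concern, and your chin rest takes care of it.

Whenever people bring their own eyewear to an instrument, I also ask whether it can knock anything into the optical path. In the Vive Pro Eye, frames can shove rubber flaps over the illuminators, which probably accounts for many failed calibrations. Operators there should fold the flaps down and warm the headset against fog.

That trouble depends on hardware that meets the frames and encloses the eyes. Your illuminators are across the desk, with nothing for glasses to fold over them and no enclosure to trap moist air. Go ahead as written: seat people with their glasses on, calibrate, and let your normal validation decide whether recording starts.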